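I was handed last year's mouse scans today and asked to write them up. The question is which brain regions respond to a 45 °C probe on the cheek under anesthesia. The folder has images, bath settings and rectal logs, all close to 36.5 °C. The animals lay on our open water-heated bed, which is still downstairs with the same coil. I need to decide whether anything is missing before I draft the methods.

I don't know how hot their bellies were. With all that warming entering through one patch, contact could have been 44–47 °C, rivaling the cheek stimulus, even with backs near 35 °C. I'll restore the original settings with an anesthetized mouse and measure the interface over the pipes, using a probe calibrated in the magnet. If it tops about 39 °C, future scans need an enclosure near 36 °C. I'll also report the reading as a possible confound, since it cannot prove that the old responses were suppressed.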